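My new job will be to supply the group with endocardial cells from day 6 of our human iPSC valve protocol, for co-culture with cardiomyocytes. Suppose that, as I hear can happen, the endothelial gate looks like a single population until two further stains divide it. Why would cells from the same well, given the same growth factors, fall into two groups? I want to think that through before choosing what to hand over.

The split itself is real. This protocol's CD31+ CD144+ cells can be sorted alive into LEPR+ CLDN5− and CLDN5+ fractions, and each survives replating.

The likely reason is that the well makes both endocardial and vascular cells. That would fit human fetal heart, where endocardium, valves included, is enriched for LEPR RNA and vessels express CLDN5 strongly. However, I could also be drawing a line through one immature population whose markers vary by degree. A sorting plot will not settle that for me.

Handing over the whole pool would mean including cells with a vascular marker. Selecting on NPR3 could cost me valve cells, since fetal valve endothelium shows no detectable NPR3 RNA.

So I will gate live CD144+ cells, set boundaries with fluorescence-minus-one controls, and collect both fractions plus some undivided pool. I will run qPCR for endocardial ADGRG6, ART4 and TMEM108 and vascular PDGFB, A2M and PREX2. If the LEPR+ CLDN5− sample is highest for the first set and lowest for the second, I will supply it as endocardial-enriched.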